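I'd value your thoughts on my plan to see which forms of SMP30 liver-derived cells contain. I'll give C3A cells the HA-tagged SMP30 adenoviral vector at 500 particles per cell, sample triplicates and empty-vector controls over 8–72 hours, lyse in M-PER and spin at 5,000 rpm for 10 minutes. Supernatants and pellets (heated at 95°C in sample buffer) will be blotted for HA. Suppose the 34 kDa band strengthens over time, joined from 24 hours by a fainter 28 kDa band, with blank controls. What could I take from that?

Following the protein from its source, the vector first makes tagged SMP30, which accumulates because an ordinary E1-deleted vector keeps expressing in C3A without replicating. Inside the cell, it could stay intact, be cut or aggregate, and a shorter product could also arise from a downstream start if the tag is C-terminal. You will see only species that keep HA, so untagged pieces and endogenous SMP30 drop out of the picture, as does anything discarded with the medium.

Next comes M-PER, which leaves proteases active, so the 28 kDa form could be made in the tube. Blank controls wouldn't reveal that, because they contain no tagged substrate. Nor would its arrival at 24 hours, since a constant small fraction could simply cross the detection limit as the parent accumulates. However, a visible band would probably need at least a few percent of the protein to be cut at one site during a short extraction. SMP30 is a compact β-propeller, and near-neutral buffer disfavours many lysosomal proteases. With cold, prompt handling and inhibitors, I think this is the less likely source. Lysing one parallel 48-hour well directly in hot SDS buffer would check it cheaply.

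At the spin, nuclei, debris and large aggregates sediment, while soluble protein and most small membranes stay up. Because you blot both fractions, little is left behind, although presence in this crude pellet wouldn't identify an organelle. Load equal cell equivalents if you want to compare them.

You could take from this that transduced C3A cells accumulate full-length tagged SMP30 and yield a minor, shorter form retaining the tagged end, detectable from 24 hours and most likely made in the cells. Its persistence after hot SDS lysis would let you say that firmly. The timing would not establish that it is cleaved from the 34 kDa protein, or that untransduced liver cells contain it.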